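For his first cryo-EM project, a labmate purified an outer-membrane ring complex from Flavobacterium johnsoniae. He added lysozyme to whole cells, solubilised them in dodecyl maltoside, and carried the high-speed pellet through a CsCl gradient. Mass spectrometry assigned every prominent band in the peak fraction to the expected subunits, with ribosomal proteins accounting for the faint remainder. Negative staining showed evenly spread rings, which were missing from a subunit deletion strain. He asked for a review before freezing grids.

Giving lysozyme to whole cells is the standard approach, and its weakness is that the enzyme may not reach all of the wall. Leftover peptidoglycan is thought to link OmpA-like proteins into large particles that travel with the target. The warning sign is a fraction dominated by proteins with wall-binding domains. In that situation, one would lyse with detergent first, digest the resuspended high-speed pellet with lysozyme and EDTA at 37 °C, and pellet again.

His band identifications show that this has not happened. The expected subunits account for all the strong bands, and the faint ones are ribosomal. There are no wall-bound contaminants to release, so an extra warm incubation and spin would risk losing material for little gain. The deletion control also supports the identity of the rings.

He should keep his protocol and proceed. He can dilute the peak fraction in detergent buffer, pellet and resuspend it to remove CsCl, check the particle concentration by negative staining, and freeze his grids.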